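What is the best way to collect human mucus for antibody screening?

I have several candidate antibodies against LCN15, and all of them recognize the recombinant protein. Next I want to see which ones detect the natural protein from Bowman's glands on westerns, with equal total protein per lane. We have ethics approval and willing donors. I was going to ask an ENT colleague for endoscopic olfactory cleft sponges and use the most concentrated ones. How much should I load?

At equal loading, band strength depends on the target's fraction of the protein, however concentrated the original fluid was. Cleft sponges are rich in protein, but much of it probably comes from respiratory mucosa even when placement is flawless. You could discard good antibodies over blank lanes.

Collect by head-down lavage instead. It looks unpromisingly thin, but carries on the order of ten times more LCN15 per microgram. Get your donor kneeling with their forehead against the floor, run 1 mL of 37°C saline into a nostril, and time one minute. Catch what drains when they stand, freeze it straight away in liquid nitrogen, and store it at −80°C. An upright sinus rinse can't be assumed to do the same job.

Start around 2 µg per lane and titrate. There isn't much evidence behind this yet, so also load respiratory mucus from a ten-minute nostril sponge. With an established antibody, the lavage band should be far stronger. If it isn't, check the donor's position.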